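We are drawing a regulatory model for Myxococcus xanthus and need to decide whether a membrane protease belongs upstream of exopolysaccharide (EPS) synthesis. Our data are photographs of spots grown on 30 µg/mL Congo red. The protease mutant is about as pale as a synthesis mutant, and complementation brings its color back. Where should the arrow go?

Roughly, color reflects cell number multiplied by EPS per cell. The arrow concerns the second factor, but Congo red can lower the first by inhibiting envelope mutants. Complementation restores either, so each needs its own test.

For survival, plate dilutions and calculate E = titer with dye / titer without, for mutant and parent. For EPS, stain separately with calcofluor white and trypan blue, confirming comparable growth. A reduced E with normal staining supports dye sensitivity and justifies no arrow. Weakness in both stains supports a link to EPS, though possibly an indirect one.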